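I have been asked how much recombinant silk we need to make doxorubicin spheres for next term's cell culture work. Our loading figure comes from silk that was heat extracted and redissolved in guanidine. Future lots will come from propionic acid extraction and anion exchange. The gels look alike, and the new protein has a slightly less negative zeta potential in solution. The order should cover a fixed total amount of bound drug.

The sphere mass I need is the required drug divided by loading, so the whole order rests on that denominator. I could mark it down for the weaker solution charge, but assembly can reverse the ranking. Acid-extracted silk that never meets guanidine can give spheres about twice as negative, carrying roughly 70% more doxorubicin. I would then overorder and put too much drug in every well.

I will first make pilot spheres from each stock, adding one volume of silk to ten of 2 M potassium phosphate at pH 8, and record yield and sphere zeta potential in 10 mM NaCl. Then I will leave 1 mg overnight in 1 ml of 25 µg/ml doxorubicin. The concentration lost from the supernatant, times volume, over sphere mass, is my denominator. Evidence for the gain is preliminary, so only my measured loading and yield go into the order.

Precipitating the new stock and redissolving it in guanidine thiocyanate should restore our familiar size and texture, but charge and loading would need remeasuring. Release needs its own assay before we set doses.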